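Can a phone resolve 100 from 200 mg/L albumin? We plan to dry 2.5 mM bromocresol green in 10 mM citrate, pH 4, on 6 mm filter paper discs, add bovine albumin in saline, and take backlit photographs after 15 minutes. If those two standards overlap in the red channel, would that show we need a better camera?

Best answer: Your pH is a solution-assay value being used in a dried spot. A rewetted spot needn't have its stock buffer's pH, and conditions that suit a cuvette can give a weak response on paper. Here, expect pH 4 to yield only a third to a half of the slope available at pH 5. Why is unresolved. Overlap could therefore send you shopping for a camera when the discs are the limitation.

Make pH 5 your starting point, although it lies above the dye's solution pKa, and accept a less yellow blank. Calibrate pH 4, 5 and 6 in triplicate on the same day, comparing slope, detection limit and linearity. At pH 6, your low standards will probably fall outside the straight portion. Keep citrate at 10 mM initially, because 50 mM costs about a third of the slope and 100 mM bends the curve.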